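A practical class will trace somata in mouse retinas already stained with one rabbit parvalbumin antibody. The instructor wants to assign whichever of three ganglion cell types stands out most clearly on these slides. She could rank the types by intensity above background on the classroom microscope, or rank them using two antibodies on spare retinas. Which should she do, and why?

Model answer: Comparing unlike cells with one stain is risky when brightness stands for abundance, since detection may vary by cell type. Large ganglion cells can be faint with one specific parvalbumin antibody and bright with another, for unknown reasons, so claims about expression need both.

That bias may well affect these slides. However, the instructor wants to know what students will see, and any bias is part of what they will see. A different order with another antibody could not change her choice.

She should take the first approach, measuring somata and adjacent background on several class slides at fixed settings, and assign the type with the best contrast.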